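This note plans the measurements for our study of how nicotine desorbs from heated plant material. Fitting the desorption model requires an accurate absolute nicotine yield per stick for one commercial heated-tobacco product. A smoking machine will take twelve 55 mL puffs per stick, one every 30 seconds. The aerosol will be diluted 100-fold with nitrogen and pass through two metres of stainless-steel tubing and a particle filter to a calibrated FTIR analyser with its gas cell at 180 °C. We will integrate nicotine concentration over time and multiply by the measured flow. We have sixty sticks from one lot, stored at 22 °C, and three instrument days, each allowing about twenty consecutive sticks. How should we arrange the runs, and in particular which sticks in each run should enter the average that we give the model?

Can I simply run twenty sticks a day and average them all? Only if each stick's nicotine reaches the analyser during its own measurement. One lot and common storage make stick differences a minor concern, and three days will reveal daily variation.

Does calibration guarantee delivery? No. The cell is at 180 °C, but the tubing and filter are not described as heated. Nicotine is semivolatile and sticks to steel and filter material. Hundredfold dilution encourages evaporation from droplets, but does not prevent adsorption.

Should I then discard the first few sticks and average the plateau? Early sticks may read low while the surfaces load, so that is tempting. Yet a plateau shows only that transmission has become steady. A cool filter accumulating glycerol-rich material could retain nicotine throughout, giving repeatable but low yields. Later sticks could also receive nicotine from earlier ones. No selection by position establishes an absolute yield.

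Would heating everything settle it? It should greatly reduce both retention and the smearing of the time profile, but I would still be assuming complete recovery. The cheapest direct check is to collect nicotine at the machine outlet on a glass-fibre pad with a backup trap, and have it assayed by chromatography.

What would I do, then? I would heat the dilution stage, line and filter to near the cell temperature. Each day, I would send five sticks, spread through the run, to direct collection and fifteen to the FTIR, integrating each until the signal returns to baseline. The model's absolute yield would be the average of all the directly collected sticks (5 × 3 days = 15), with none dropped for coming early. The FTIR sticks would supply the time course wherever their integrals agree with that yield.

How sure am I? I am confident in that average, and think an unheated line would probably read low even at its plateau, by an amount I cannot predict.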